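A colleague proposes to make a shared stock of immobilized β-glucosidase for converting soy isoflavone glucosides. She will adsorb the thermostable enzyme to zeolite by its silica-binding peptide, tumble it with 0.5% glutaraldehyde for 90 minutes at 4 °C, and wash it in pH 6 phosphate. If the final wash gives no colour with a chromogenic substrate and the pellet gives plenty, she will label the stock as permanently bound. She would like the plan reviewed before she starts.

Change the crosslinking mixture to 10% (v/v) glutaraldehyde. The proposed dose would leave only about half as much activity on the zeolite once the peptide's grip is broken with betaine. A compromise at 3% still falls short by about a fifth, but at 10% no elution is detectable.

Each 5 mg of washed support, carrying about 20 µg of enzyme, should receive 40 µL of 25% stock and 60 µL of 50 mM phosphate at pH 6. Her time and temperature can stay. Three 500 µL buffer washes finish the preparation, and clumps are to be expected.

The acceptance test also needs replacing, because particles that never saw glutaraldehyde would pass it. She should soak an aliquot in 100 µL of 1 M betaine, pH 6, for five minutes at room temperature, do this three times in all, and assay both the eluates and the pellet. An uncrosslinked portion goes through the same steps. When that portion loses its enzyme and the treated aliquot does not, she can label and share the stock.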